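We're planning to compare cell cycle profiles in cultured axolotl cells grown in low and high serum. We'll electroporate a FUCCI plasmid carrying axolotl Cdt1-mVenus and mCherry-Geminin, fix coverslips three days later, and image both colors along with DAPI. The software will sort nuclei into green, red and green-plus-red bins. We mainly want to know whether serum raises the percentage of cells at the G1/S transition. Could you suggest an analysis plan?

Your probes are axolotl Cdt1 and Geminin, a pair that in cultured axolotl cells is double-positive at G1/S and again from G2/M through mitosis. Extra G2/M cells could therefore pass for a rise in G1/S.

Labs differ in what they see, so begin with your DAPI images. If early mitoses are red only and double-positives have near-G1 DNA, call that bin G1/S. If early mitoses carry both colors, or some double-positives have twice the DNA of green-only nuclei, you need to split it. An unclear result means reporting "G1/S or G2/M."

For the split, first try giving EdU before fixation for long enough to span G2 plus M, and detect it in far red. In each serum condition, mitoses and most red-only nuclei should be labeled. Lengthen the pulse if mitoses are unlabeled, and shorten it, still covering G2 plus M, if many green-only nuclei are labeled.

Count mitoses separately and report labeled double-positives as probable G2/M. Then compare conditions using G1/S fraction = double-positive fraction × unlabeled share of double-positives.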